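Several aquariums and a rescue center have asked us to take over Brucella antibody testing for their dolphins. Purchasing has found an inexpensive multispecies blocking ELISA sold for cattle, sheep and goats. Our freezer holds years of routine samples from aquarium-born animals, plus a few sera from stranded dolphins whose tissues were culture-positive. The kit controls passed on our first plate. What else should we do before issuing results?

Use those archived sera to choose a dolphin dilution. Passing controls cannot reveal whether concentrated dolphin serum hinders the kit's antibody, which would make unexposed animals appear positive.

1. Select dozens of aquarium animals with previous negative serology, no suggestive illness and no contact with wild dolphins. The culture-confirmed cases form your positive panel.
2. Test everything in paired wells at 1:5, 1:10, 1:20 and 1:40.
3. Graph each panel's percent inhibition, which is 100 × (1 − sample absorbance / negative control absorbance), against dilution.
4. Of the dilutions that leave every negative below the cut-off, adopt the one catching the most confirmed cases.
5. Try it on another laboratory's reference sera if possible, and state confidence intervals. With so few positives, sensitivity will remain uncertain.

For INgezim Brucella Compac 2.0, the provisional choice is 1:20 at 40% inhibition, because 1:5 and 1:10 overcall exposure while 1:40 can miss infection. A different product may need a different dilution, so let your own panels decide.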